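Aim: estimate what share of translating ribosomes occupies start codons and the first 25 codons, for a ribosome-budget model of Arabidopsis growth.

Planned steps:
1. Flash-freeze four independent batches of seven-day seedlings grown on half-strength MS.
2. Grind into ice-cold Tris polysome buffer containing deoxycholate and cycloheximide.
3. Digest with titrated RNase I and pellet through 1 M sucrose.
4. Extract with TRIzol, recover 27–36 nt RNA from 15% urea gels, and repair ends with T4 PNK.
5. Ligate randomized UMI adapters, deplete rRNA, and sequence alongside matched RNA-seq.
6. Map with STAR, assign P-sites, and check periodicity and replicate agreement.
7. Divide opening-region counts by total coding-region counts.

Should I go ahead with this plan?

For this ratio to count ribosomes, we need an equal chance of recovering each one wherever it sits. Randomized adapters reduce ligation bias, UMIs handle amplification, and titrated RNase I limits overdigestion, so those steps look reasonable. Matched RNA-seq does not enter the ratio, because abundant messages should contribute more to a ribosome budget.

Cycloheximide deserves a look, since blocking elongation while initiation continues piles ribosomes onto the start of coding regions. Here, though, we freeze first and introduce the drug in cold, dilute detergent lysate, where new initiation should be slow. That removes most of the concern.

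Now consider the gel slice. Eukaryotic ribosomes leave two main footprint sizes, roughly 28–30 and 20–22 nucleotides. The short class arises when the A site is empty and RNase I can cut further in. Cutting at 27–36 discards it. Cycloheximide favors the long form, but we cannot assume that adding it at lysis converts every ribosome.

That loss would cancel if short footprints were equally common everywhere. However, a newly assembled ribosome at the start codon waits with an empty A site, and early elongation may have different slow steps from later elongation. We could therefore lose different proportions from the numerator and denominator, although labs report mixed results on the share and position of short footprints in plants. The surviving reads could still show excellent periodicity and replicate agreement, and no later analysis could recover what we left in the gel.

I would go ahead with one change: recover roughly 18–36 nucleotides and carry both classes through the analysis, assigning P-sites separately for each length before summing the counts. We will probably pay with more rRNA fragments and ambiguous alignments, but we will see whether the opening share depends on footprint class. I am fairly confident that the narrow window risks biasing the budget, and less sure of the size or direction of that bias.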